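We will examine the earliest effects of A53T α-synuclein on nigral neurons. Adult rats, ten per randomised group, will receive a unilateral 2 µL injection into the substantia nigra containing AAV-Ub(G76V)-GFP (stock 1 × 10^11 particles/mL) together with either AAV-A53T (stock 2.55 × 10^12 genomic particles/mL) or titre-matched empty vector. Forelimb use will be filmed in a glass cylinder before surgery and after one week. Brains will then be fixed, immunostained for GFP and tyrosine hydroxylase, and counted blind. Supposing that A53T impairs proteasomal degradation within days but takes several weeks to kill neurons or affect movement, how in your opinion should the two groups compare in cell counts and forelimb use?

If this experiment misled me despite clean controls, where would I look? One candidate is the reporter, which is itself a proteasome substrate. Both groups receive it, but it might be harmless alone and harmful alongside A53T, an interaction the empty-vector group couldn't reveal. To change the answer, it would have to compress several weeks of degeneration into one. Its stock is about 25 times less concentrated than the A53T stock, supplying at most 2 × 10^8 particles, and AAV expression is still rising at one week. A modest amount of one extra substrate is small beside a neuron's normal protein turnover, so I consider that unlikely.

I might also be fooled by tyrosine hydroxylase, because stressed neurons can lose staining without dying, and needle injury can briefly affect movement. Surgery is shared between groups, however, and clear cylinder asymmetry generally needs a substantial loss of striatal dopamine, roughly half or more. I wouldn't expect that so early under the stated time course.

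Finally, GFP could rise because more reporter is made. With the same reporter dose in each group and a titre-matched control, there is little reason to expect a large increase in synthesis with A53T. Competition for expression would, if anything, lower it.

At one week I therefore expect more GFP-positive dopaminergic neurons in the injected nigra of A53T rats, because the normally short-lived reporter accumulates when degradation slows. Empty-vector rats should show few, and the uninjected sides essentially none. Total tyrosine hydroxylase-positive counts should be similar between groups and close to those of the uninjected side. Forelimb use should stay near baseline, at roughly equal use of both paws, with no group difference. That pattern would indicate proteasomal impairment preceding cell loss and motor deficits.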